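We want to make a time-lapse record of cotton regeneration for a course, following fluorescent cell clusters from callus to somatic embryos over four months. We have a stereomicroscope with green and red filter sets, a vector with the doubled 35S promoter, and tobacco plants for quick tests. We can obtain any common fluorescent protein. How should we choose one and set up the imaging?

Your subject will change its cell type while you watch, whereas a quick test samples only one type. A label that excels at the start can dwindle in the cells that come later, so early screening may flatter it. If you chose on tobacco or callus alone, your clusters could fade just as the embryos formed, and students would think that the gene had switched off.

In cotton, the choice of variant matters even with vector and promoter held constant. G3GFP, sfGFP and Clover all give strong callus, but G3GFP goes pale in embryos and the other two stay bright. This is unexplained, though it shows that your promoter can work well at four months.

Choose sfGFP or Clover for green, or tdTomato for red. Avoid G3GFP, and also mRuby2, which becomes barely detectable. Let tobacco tell you only that the construct functions. Follow several independent lines, locking the settings for each colour and subtracting empty-vector background. If you fancy an untested variant, regenerate it beside a proven one of that colour, and adopt it only if its relative brightness holds in stage-matched embryos.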